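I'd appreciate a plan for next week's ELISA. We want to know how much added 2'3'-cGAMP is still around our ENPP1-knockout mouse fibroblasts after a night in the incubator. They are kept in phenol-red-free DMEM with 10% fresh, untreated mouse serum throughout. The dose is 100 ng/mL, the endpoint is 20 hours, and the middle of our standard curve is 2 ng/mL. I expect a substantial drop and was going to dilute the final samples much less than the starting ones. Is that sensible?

Yes, go ahead. Expecting a large drop can mislead you when medium is made with charcoal-stripped FBS, which can lack cGAMP-hydrolyzing activity and leave most of a dose intact around ENPP1-negative cells. Your medium contains untreated mouse serum. That supplies soluble ENPP1 regardless of the fibroblasts' genotype, so the normal expectation of degradation holds.

1. Prepare replicate fibroblast wells and matching cell-free wells, using the same volume and batch of medium.
2. Prepare a second set of both with an ENPP1 inhibitor, added 30 minutes before the cGAMP. Give the first set an equal amount of vehicle.
3. Add cGAMP to 100 ng/mL, mix, and sample immediately. Sample again at 20 hours. If you also care how long the exposure lasts, add early points, such as one and four hours.
4. Collect every sample into a cold tube containing ENPP1 inhibitor, spin out any cells, and freeze promptly. Otherwise the serum can keep working after collection.
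5. Dilute the starting samples 1:50 to bring them to your 2 ng/mL midpoint. Run the inhibitor-protected samples at 1:50 and 1:10, in case protection is incomplete.
6. Run the unprotected overnight samples at the lowest dilution your kit tolerates and also at 1:10. Match the medium content of the standards to these samples. Report anything under the quantification limit as below that limit.
7. Calculate the surviving fraction as the final concentration divided by the starting concentration, after correcting for dilution. If both endpoints are measurable, the loss attributable to cells is one minus the ratio of the surviving fraction with cells to that without them.

Expect heavy loss both with and without fibroblasts, and better recovery with the inhibitor. You can read that pattern as ordinary hydrolysis by serum.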